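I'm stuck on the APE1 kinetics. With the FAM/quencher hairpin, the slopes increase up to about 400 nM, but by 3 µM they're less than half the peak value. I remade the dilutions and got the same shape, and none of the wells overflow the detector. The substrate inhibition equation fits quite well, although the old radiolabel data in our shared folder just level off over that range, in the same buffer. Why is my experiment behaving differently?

My best bet is that the hairpin stops reporting faithfully at high concentration, since the radiolabel data level off. One cause is the inner filter effect. At micromolar concentrations, the FAM and quencher on uncut hairpin can absorb enough excitation and emission light that each cleavage gives less signal. That mimics substrate inhibition without overflowing the detector.

To check, add a fixed amount of cleaved hairpin or FAM oligo, say 50 nM, to each substrate concentration without enzyme. If the added signal shrinks as substrate rises, divide each slope by the fraction recovered and see whether the plateau returns. Inspect the raw traces too: concentrated hairpin may respond with a lag, which this correction may not fix. Also read absorbance at your excitation and emission wavelengths at the assay volume. The two need to sum to roughly 0.6 to halve the signal, which 3 µM may not reach in a shallow well.

If absorbance is too low to explain it, the released FAM fragment may be annealing to excess quencher-bearing DNA, or the hairpins may be forming dimers. Heat dilute hairpin to 95 °C and snap cool it. Check for EDTA in the stock too, since carryover would remove more magnesium at the top concentrations.

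Before fitting inhibition, run timed samples at 400 nM and 3 µM on a denaturing gel and compare molar product formation. I wouldn't report an inhibition constant unless the gel also shows the drop. If it doesn't, fit Michaelis-Menten to a series safely below any lag or downturn, even if that reaches only twice Km and costs precision, and report what you excluded. If Km is near that ceiling, use gel time courses.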